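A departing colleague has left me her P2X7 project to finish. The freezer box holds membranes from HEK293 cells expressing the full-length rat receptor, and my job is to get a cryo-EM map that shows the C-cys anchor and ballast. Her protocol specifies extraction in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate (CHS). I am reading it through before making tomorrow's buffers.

Is that enough sterol? If this were human P2X7, I would go to about 17 mM CHS, because with too little its cytoplasmic domains fade from an otherwise normal map. But the construct is rat. Only the host cells are human, and the higher requirement goes with the receptor's species. Rat P2X7 gives complete maps at 8 mM, so her recipe stands. For 50 mL, I will weigh 1.02 g dodecyl maltoside and 243 mg CHS Tris salt, dissolve them, and purify as she did.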